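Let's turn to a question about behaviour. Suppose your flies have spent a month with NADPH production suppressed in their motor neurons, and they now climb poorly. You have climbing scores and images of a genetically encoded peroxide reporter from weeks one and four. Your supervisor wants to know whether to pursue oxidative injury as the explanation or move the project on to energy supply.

Test the reporter in every genotype, at both ages, before you redirect anything. It must shine above reporter-free tissue and respond when you add peroxide. Why bother? A month of disturbed redox metabolism may extinguish it, well beyond ordinary ageing, and you could abandon the right hypothesis. We have few observations of this, so check your own flies. Call dark samples unmeasurable, and compare only ages where every group passes. Then stain fixed week-four tissue for 4-hydroxynonenal, so that your decision draws on lipid damage you can see without the reporter.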